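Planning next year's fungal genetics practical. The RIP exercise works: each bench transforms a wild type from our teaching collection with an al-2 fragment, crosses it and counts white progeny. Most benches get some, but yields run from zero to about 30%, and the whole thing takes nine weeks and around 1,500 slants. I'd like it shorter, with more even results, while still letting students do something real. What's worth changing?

Give every bench the same pretested duplication strain and start with the cross. Student transformants differ in copy number, insertion site and proportion of transformed nuclei, which probably explains most of your spread.

1. Beforehand, purify homokaryons from three or four of your best transformants, test cross them, and store the winner on silica. Always return to that stock, since crossing alters the duplication. If your wild types include Mauriceville (FGSC 2225), avoid it as the host, because it is largely RIP-deficient and would probably give few or no whites.
2. Grow the wild-type female on synthetic crossing medium for five to seven days at 25°C, so students can fertilize in the first session.
3. Collect spores on fresh lids at about two, three and four weeks. Late spores generally show more RIP, giving students a real hypothesis to test.
4. Age the spores for a week, heat shock at 60°C for 30 to 45 minutes, and spread on sorbose plates for about 50 colonies each. Grow in the light and score 200 per bench. Pilot this, because young colonies can look misleadingly pale.
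5. Pick just ten colonies per bench onto slants to confirm color, and sequence al-2 from one or two whites.

Expect about six weeks to the counts, or four if you start the crosses before term, plus a week for sequencing. If transformation is a teaching objective, run it while the crosses mature, when a failure won't cost anyone their results.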